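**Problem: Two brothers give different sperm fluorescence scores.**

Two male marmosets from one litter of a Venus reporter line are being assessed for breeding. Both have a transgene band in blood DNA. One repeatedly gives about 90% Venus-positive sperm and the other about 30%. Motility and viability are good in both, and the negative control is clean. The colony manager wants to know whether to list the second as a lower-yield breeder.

The usual response is to tighten the gates and call the dimmer male a weak transmitter, but he may not be a carrier at all. Prenatal exchange of blood stem cells can give a non-carrier his brother's PCR band, and his sperm can fluoresce however carefully they are gated. The sperm effect is poorly documented and has no diagnostic cutoff, so test both brothers.

**Diagnosis:** Establish skin fibroblast cultures, freeze and thaw them, and allow at least five days of regrowth to deplete blood-derived cells. Amplify the transgene and a host gene. Verify depletion by the absence of SRY in an identically treated culture from a female born with a brother. Also run PCR on sperm DNA, with known positive and negative samples.

**Action:** List a male as a breeder when sperm and fibroblasts are both positive. When both are negative, expect him to transmit nothing. For faint or mismatched bands, purify the sperm to remove immune cells and repeat. One inherited hemizygous insertion predicts 50% transmission, regardless of the Venus score.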